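Dear student,

Matching bands on a blot is meant to give engineered cells the same transport activity as natural ones. Yet cells given the cystine transporter SLC7A11 tend to import less than their band promises, probably because it must compete with other transporters for an escort to the surface.

Similarly, adding a missing nucleotide to a polymerase assay ought to lengthen the product. With one RNA polymerase and a poorly seated primer, the product vanishes instead, probably because the nucleotide takes the primer's place. In both cases, something added seems to contend for a resource that hasn't grown with it. Now consider your plan.

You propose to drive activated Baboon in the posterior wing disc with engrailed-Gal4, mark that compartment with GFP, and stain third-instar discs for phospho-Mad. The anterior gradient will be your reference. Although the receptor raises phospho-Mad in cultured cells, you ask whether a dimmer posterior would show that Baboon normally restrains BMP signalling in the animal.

Your escort is Punt, the type II receptor serving both Baboon and the BMP receptor Thickveins. Like the primer, Thickveins stands to be displaced. Unlike the transporter case, then, the loss you see falls on the resident protein. Since dSmad2 also blocks Baboon's direct action on Mad in this tissue, expect a dim posterior, which you could easily mistake for normal regulation.

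An overexpressed, activated receptor can suppress a neighbouring pathway, probably by hoarding their common partner, without doing so at its natural level. Write down its effect on existing signal separately from its own output. Then co-express Punt, keeping a Punt-only control. Recovery or overshoot would support titration, though extra Punt might also strengthen Baboon directly. For any claim about normal function, examine baboon mutants, where you should expect a nearly normal gradient.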